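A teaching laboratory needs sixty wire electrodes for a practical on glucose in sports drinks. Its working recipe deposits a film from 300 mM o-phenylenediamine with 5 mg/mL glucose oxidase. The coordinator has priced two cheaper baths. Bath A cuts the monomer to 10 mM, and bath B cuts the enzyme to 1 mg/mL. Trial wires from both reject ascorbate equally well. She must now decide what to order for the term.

**1. Which bath should she provisionally budget for?**

She should budget for B. With monomer near saturation, a fivefold enzyme cut may leave sensitivity intact. Bath A looks richer in enzyme relative to monomer, but that ratio does not predict how much active enzyme ends up in the film. It could leave students with only a few percent of the usual signal.

**2. Why do her trial wires fail to settle the matter?**

The polymer seals itself even in dilute solution, whether or not it captures enzyme. If the ascorbate leak stays constant while the glucose response falls fiftyfold, the relative error from vitamin C in a drink rises fiftyfold.

**3. What should she measure before ordering?**

Because not all laboratories see this dependence, she should test several electrodes from A, B and the original bath. She should run glucose standards toward saturation, fit J = Jmax/(1 + KM/[glucose]), and compare sensitivities as Jmax/KM. She should then favor the lowest ascorbate-to-glucose current ratio at the concentrations in the diluted drinks, letting price break a tie.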